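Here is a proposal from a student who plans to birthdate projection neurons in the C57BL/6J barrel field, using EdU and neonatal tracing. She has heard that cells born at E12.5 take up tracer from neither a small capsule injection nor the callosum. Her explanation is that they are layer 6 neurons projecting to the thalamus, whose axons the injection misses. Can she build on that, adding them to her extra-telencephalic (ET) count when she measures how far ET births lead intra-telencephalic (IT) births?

She is right to expect the gap. Both injections miss essentially that entire cohort. Her explanation, however, is only a possibility. They may be non-IT layer 6 cells, in which case the usual habit of calling them IT could wrongly put IT first. They could also be IT or local neurons that never cross the callosum, and then her rule would inflate the very lead she wants to measure.

So what should she do? She should fill the callosum at P5, put a second color in the opposite capsule, and count on the capsule side at P10. The fill is a usable way of identifying IT neurons, though it isn't established as more accurate than exclusion. Among traced cells, she can expect ET births to peak at E13.5, with deep callosal births overlapping but later overall.

If her argument needs the early cells, she should stain for NeuN, TLE4 and CTIP2. If most of those neurons carry the last two markers, they become presumptive ET, and she can try thalamic tracing to confirm it. Until then, she should calculate the lead from traced neurons and call the rest unclassified.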